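A hasty reader would conclude that a bacterium has lost half its transfer RNA genes when its draft genome lacks them. In fact, these genes cluster in repeats longer than the sequencing reads, and drop out during assembly.

Counting cloned plant transcripts misleads too. One primer can make a minor form the majority in every replicate, probably because the forms have different leader sequences. The mechanisms differ, but both methods consistently shortchange particular sequences.

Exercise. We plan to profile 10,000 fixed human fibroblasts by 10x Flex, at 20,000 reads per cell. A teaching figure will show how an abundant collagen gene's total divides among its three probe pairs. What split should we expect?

Solution. The total combines three separate acts of sequence recognition. Such acts can have persistently different yields, however plentiful the target. Each probe resembles a cloning primer, and a weak one, like the draft genome, underreports what is there. Drawing equal thirds could therefore greatly overstate the weaker probes.

Expect one or two probes to carry the gene, although analogy cannot say which. Flex probes can differ over a hundredfold, for unconfirmed reasons, and limited evidence puts roughly three in ten below a fifth of their gene's best. Draw the figure from per-probe means across real cells, including zeros, dividing each by their sum. Before comparing collagen with other genes, consider discarding probes below that one-fifth mark and averaging the remainder, checking this unvalidated adjustment against the default sums.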